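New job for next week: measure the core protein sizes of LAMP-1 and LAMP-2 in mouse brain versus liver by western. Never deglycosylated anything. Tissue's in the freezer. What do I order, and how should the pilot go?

Order PNGase F supplied with denaturing buffer, reaction buffer and NP-40 (NEB's is a standard choice), plus fetuin as a control, RIPA, protease inhibitors, a BCA kit and 4-20% gels. For LAMP-1, get rabbit clone C54H11, which binds after digestion, or try rat clone 1D4B. Use secondaries adsorbed against mouse IgG, since tissue heavy chain at 50 kDa runs near your cores. For LAMP-2, choose a mouse-reactive antibody raised against a luminal peptide or bacterially expressed fragment, so binding won't need glycans, ideally one validated after PNGase F. Skip the common rat clone GL2A7, which can stop recognizing digested LAMP-2 and leave you no band to size. That doesn't happen everywhere, so if you already have it, check it in the pilot. Avoid LAMP-2A-specific antibodies, because that isoform is much scarcer in brain.

Pilot with one brain and one liver. Homogenize 20 to 30 mg of each in 300 µL cold RIPA with inhibitors, spin at 16,000 g for 15 minutes at 4 °C, and collect the supernatant, avoiding the fat. Bring 40 µg protein to 18 µL, add 2 µL of 10x denaturing buffer and heat at 95 °C for 10 minutes. Cool, then add 4 µL each of 10x reaction buffer and 10% NP-40, 11 µL water and 1 µL enzyme. The NP-40 is essential because SDS inhibits PNGase F. Incubate for 2 hours at 37 °C alongside no-enzyme mocks and a fetuin pair.

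Add reducing sample buffer and split each reaction between two gels, one per antibody, with digested brain and liver adjacent. Expect smears around 90 to 120 kDa, possibly lower in brain, collapsing to roughly 40 to 45 kDa. Size them from a plot of log ladder mass against migration, and check loading with Ponceau, since actin overlaps the cores.

If fetuin doesn't shift on Coomassie, check the enzyme and NP-40. If only the LAMPs digest incompletely, double the enzyme and go overnight. If one LAMP vanishes while its mock is normal and the other shifts, try another antibody. For signal stuck in the wells, denature at 70 °C, and if brain is faint, load twice as much. PNGase F leaves O-glycans, so try sialidase plus O-glycosidase before attributing any remaining difference to the polypeptide. Once the bands are sharp, repeat with three mice.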